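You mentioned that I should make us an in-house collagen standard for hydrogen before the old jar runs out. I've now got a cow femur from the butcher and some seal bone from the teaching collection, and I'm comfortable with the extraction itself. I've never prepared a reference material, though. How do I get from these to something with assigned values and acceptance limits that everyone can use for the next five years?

Make one large, homogeneous batch from each bone, calibrate both by two-water equilibration, and set limits from repeated routine runs. Cow and seal should make good low and high anchors. Reserve some of the old jar now for overlap.

- Test a small extraction first, especially as teaching bones may carry glue or varnish. Look for atomic C:N near 3.2 and well separated δ²H values, and confirm permission to sample the seal.
- Make at least twice what you expect to use. Ten 0.5 mg capsules weekly consume 1.3 g in five years, so aim for 5 g each, from roughly 50 g of bone. Degrease thoroughly, because lipid is strongly depleted in deuterium.
- Pool each material as one solution, freeze-dry, grind and mix. Divide into vials of about 100 mg and freeze them sealed, keeping working vials in a desiccator. Let cold vials warm before opening.
- Check homogeneity using ten vials in triplicate, in random order. If the between-vial component of the standard deviation exceeds about 1‰, redissolve and remix.
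- Assign non-exchangeable δ²H using two waters about 1000‰ apart, with about five replicates per water on at least three occasions. Normalise to VSMOW-SLAP with reference waters sealed in silver tubes, preferably using a chromium reactor to avoid HCN bias. Include the old standard and a reference collagen such as USGS88 or USGS89.
- Calculate each material's exchangeable fraction from those pairs. Online equilibration under vacuum at 60°C for two hours may give only 5 to 10%, hence the widely spaced waters. The familiar 20% comes mostly from offline methods. Labs differ, so check yours before setting limits on it.
- Collect about 20 routine runs across operators, then set warning limits at two standard deviations and rejection limits at three. A standard deviation of 2 to 3‰ is reasonable. Anchors cannot check their own calibration, so if both normalise the run, chart a third material, such as commercial gelatin.

If you cannot do controlled equilibrations, have an experienced laboratory assign the values. A second laboratory is a worthwhile check anyway.

Finally, write a one-page certificate giving each value, its uncertainty including calibration, the exchangeable fraction and the exact equilibration and drying conditions, since the values depend on them. Review the control chart annually.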